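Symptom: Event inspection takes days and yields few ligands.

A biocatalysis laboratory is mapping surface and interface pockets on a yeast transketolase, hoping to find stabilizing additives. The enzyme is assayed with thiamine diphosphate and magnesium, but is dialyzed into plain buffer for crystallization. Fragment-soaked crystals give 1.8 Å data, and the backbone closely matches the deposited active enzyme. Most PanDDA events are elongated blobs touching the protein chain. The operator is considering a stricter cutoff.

A stricter cutoff may discard weak binders while keeping the blobs, because moving protein can give stronger signals than fragments do. Thiamine diphosphate helps order loops at its binding site. If dialysis removed it, those loops can differ among otherwise excellent crystals, and PanDDA loses the reproducible background it needs.

1. Examine the cofactor site. If it is empty and the loops are poorly defined, or you are unsure, switch to the holoenzyme. This is the main repair, and you do not need that pocket.
2. Co-crystallize with magnesium and enough thiamine diphosphate that L/(L + Kd) exceeds 0.95, with L being free cofactor in the drop. Add no substrate.
3. Verify cofactor density and loop order after a mock soak. Supply both additives during soaking if occupancy drops.
4. Build any ordered termini missing from the model, as these also generate events.
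5. Pilot roughly 40 solvent-only crystals alongside several fragment soaks.

Support for this approach comes from narrow experience, so resume screening only once the recurring loop events subside.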